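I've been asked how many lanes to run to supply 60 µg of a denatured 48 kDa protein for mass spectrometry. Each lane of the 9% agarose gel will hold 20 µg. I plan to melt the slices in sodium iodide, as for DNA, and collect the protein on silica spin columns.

Any lane count assumes that what sticks to the column comes off again, and I'll be heating the sample just before it sticks. Capture and release are separate steps, and a molecule altered on the way in may manage only the first.

Here the protein binds well but apparently resists elution, probably because heating oxidises it into crosslinked aggregates. I could budget four lanes, see an almost empty flow-through, and still fall well short.

Recovery is much better with reductant present during melting, whereas adding it only to the eluent is insufficient. So I'll bring the slices to 5 M NaI and 1 M NaCl, add fresh DTT to 1% before heating, rinse with absolute ethanol and elute in 0.1% SDS, 20 mM Tris, pH 8. Allowing for about a quarter lost even then, I'll run five lanes, all melted with DTT.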